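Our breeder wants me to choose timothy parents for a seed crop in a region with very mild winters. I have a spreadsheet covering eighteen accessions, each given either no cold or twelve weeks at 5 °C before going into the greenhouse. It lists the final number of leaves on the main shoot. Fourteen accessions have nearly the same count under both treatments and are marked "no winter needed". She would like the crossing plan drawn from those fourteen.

Every "no winter needed" label rests on an unchanged leaf count, and this is timothy. Its leaf number often stays flat even when cold greatly speeds heading or is essential for it. I could be choosing parents that would barely set seed in that region, so I am relabelling all fourteen as undetermined.

Before crossing, I will chill vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks, alongside known northern and southern checks. Staggered starts will bring them all into 15–20 °C and 16 h days together. Daylength matters because 20 h can let a northern type flower unchilled and slip onto my shortlist.

For about 100 days I will record heading dates and failures, and score main and side tillers separately as vegetative, elongating or generative. A stem with nodes but a vegetative apex does not count as flowering.

The parents I want head as quickly and completely without cold as with it at 16 h. I will confirm them in a second run.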